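Does giving nothing mean that nothing is received? Frog larvae moved to clean-looking water without food can still produce feces, possibly from swallowed microbes or debris. Anything they eat may add weight that gets credited to yolk, so investigators should inspect the guts before calculating how efficiently yolk becomes tissue.

Snail neurons offer a second case. In isolation they depolarise when given a nitric oxide donor, but inside a ganglion they scarcely respond. The tissue makes its own nitric oxide, probably enough to saturate them, and blocking that production restores the donor's effect.

An uncounted supply can thus lend false credit to one cause or hide the power of another.

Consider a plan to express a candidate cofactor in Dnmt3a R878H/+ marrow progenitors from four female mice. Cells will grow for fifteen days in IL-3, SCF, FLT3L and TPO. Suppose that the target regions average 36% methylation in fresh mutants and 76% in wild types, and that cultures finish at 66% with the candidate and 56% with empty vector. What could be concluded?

The empty-vector cells are given no enzyme but have some working DNMT3A of their own. Crediting the candidate with all 30 points would resemble crediting all larval growth to yolk. Dismissing its 10-point advantage as a mere quarter of the deficit would repeat the ganglion error, since only 20 points remained available.

Nor would the raised control imply contamination. Heterozygous cells partly remethylate under these conditions, probably because culture sustains DNMT3A expression, whereas Dnmt3a-null controls change little. Report the candidate's contribution as (66 − 56)/(76 − 56), or half of the remaining deficit, with its uncertainty across mice. Then test it in null cells, with wild-type DNMT3A as a positive control. Here the snail comparison ends: a cofactor needs the resident enzyme, so removing DNMT3A should abolish its effect along with the drift.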